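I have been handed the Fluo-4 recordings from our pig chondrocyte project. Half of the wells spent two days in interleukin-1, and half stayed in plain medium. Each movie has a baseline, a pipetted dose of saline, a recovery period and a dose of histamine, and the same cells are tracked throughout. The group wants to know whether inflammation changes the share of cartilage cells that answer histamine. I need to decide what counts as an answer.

Normally I would call anything above the saline mean plus three standard deviations a response. That assumes saline produces only noise. Chondrocytes sense fluid movement, though, and if interleukin-1 makes even a tenth of them react to pipetting, that line climbs to roughly the height of a real transient. The inflamed wells could then look less responsive than they are.

So I need an upper limit. I will take ΔF as the smoothed peak minus the baseline just before each addition. Before comparing groups, I will pool the untreated saline values and fix a ceiling, C, above their noise and below clear histamine peaks. If those overlap heavily, this won't work.

Each well then gets cutoff = min(saline mean + 3 SD, C), and I count histamine responses above it. Separately, I will report the percentage of saline responses above C, since that measures mechanical sensitivity.

Histamine is pipetted too, so some positives could be mechanical. I will repeat the comparison in saline-negative cells, a selected subset, ask for an antagonist control, and see whether shifting C alters my conclusion.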